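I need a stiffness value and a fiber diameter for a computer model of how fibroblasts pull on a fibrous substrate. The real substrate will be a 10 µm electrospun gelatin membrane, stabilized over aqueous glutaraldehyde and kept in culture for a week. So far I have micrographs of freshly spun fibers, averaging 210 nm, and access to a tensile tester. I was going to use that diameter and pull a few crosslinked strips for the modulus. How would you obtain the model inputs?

First make sure the cells will receive the fiber network you are modeling. Moisture in the crosslinking vapor can swell unprotected gelatin or merge it into a film, making your 210 nm irrelevant. Lighter crosslinking trades away the week of stability.

Make new membranes by spinning gelatin onto a polyvinylpyrrolidone (PVP) fiber mat about 175 µm deep. Hold both layers in a closed chamber over 25% glutaraldehyde for 90 minutes, inside a hood. The PVP loses its own fibrous form, apparently by drawing in the water, while the gelatin stays distinct.

Take your diameter from about 100 crosslinked fibers, and compare it with fresh fibers and an unbacked control, since the degree of protection is not established. Remember that these are dry diameters, and fibers swell in medium.

For stiffness, grip the stack dry, dissolve the PVP, quench in 2 M glycine for four hours, wash twice, and equilibrate in medium. Test it wet, using the wet gelatin's thickness. A modulus from the dry stack could be ten thousand times too high, or more.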